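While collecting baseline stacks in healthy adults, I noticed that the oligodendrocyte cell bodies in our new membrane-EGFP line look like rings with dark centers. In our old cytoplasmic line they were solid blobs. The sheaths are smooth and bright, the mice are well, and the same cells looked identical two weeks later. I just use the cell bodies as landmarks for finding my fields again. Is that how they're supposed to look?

Yes, that's how they should look. Membrane-targeted EGFP outlines the cell and is largely excluded from the nucleus, which fills most of an oligodendrocyte's cell body, so an optical section through the middle gives a ring. In your old line, soluble EGFP diffused through both cytoplasm and nucleus, giving a solid blob. Smooth sheaths and an unchanged appearance two weeks later are just what you'd expect from healthy cells.

They'll make good landmarks, since mature oligodendrocytes stay put and are very long-lived. If the rings are harder to spot among the bright sheaths, find the area by its blood vessels first, then match a pattern of three or four cells against a thin projection, about 10 µm, from your baseline stack.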